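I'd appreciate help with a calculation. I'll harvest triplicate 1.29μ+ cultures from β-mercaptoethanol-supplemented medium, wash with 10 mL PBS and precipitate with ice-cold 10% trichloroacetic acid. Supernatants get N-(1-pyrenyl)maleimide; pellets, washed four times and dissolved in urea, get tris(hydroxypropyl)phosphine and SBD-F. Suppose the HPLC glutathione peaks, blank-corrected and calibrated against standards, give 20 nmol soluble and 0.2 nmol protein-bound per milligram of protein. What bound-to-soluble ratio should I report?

The β-mercaptoethanol stands out because it is a thiol and will react with both N-(1-pyrenyl)maleimide and SBD-F. To affect your ratio, though, it would have to survive washing in quantity and then either exhaust the label or elute with glutathione.

Medium typically contains about 50 µM. As a rough estimate, 50 µL left on the cell pellet would hold 2.5 nmol, and a 10 mL wash would cut that about 200-fold, to around 0.01 nmol. That is negligible beside the soluble glutathione from a milligram of protein, and far too little to deplete a label used in excess. The protein pellet then gets four more washes. Any mercaptoethanol attached to protein by a disulfide would be released by the phosphine, but its adduct is chemically quite different from glutathione's and runs separately on HPLC. Since you are measuring calibrated glutathione peaks rather than total fluorescence, no correction is needed.

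Both values have the same protein denominator, so the ratio is 0.2 divided by 20, which is 0.01. Report a bound-to-soluble ratio of 1:100, meaning that protein-bound glutathione is 1% of the soluble amount. Label the soluble value as GSH if the supernatant is derivatized without reduction, as described. Calculate the ratio separately for each of the three cultures and give the mean and standard deviation.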